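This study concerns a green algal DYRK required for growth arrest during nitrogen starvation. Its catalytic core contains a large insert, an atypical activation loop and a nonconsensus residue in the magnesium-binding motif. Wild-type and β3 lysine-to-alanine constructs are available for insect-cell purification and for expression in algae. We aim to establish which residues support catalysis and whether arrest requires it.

Activity data arise when purified kinase transfers labelled phosphate to a generic substrate, so each signal combines the enzyme's contribution with preparation background. Phenotypes arise separately, in cells where expression and partner binding also matter.

**Expectation.** We will allow for lysine-mutant activity anywhere from background to half of wild type or more. Divergent DYRKs can tolerate this substitution, though evidence on frequency is lacking.

**Constructs.** We will add activation-loop tyrosine-to-phenylalanine, atypical loop-residue, catalytic-aspartate and consensus-restoring substitutions from the outset.

**Measurement.** Wild-type substrate screening and a time course will define linear conditions. All variants will be assayed together at equal amounts, with replication sufficient to resolve twofold differences. From one unsaturated exposure, we will plot 100 × (mutant − mock) / (wild type − mock) on a shared linear axis, where mock is a purification without the construct.

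**Decision.** The inactive control will be a well-behaved variant near background, confirmed on a native substrate if available. Dominant negativity will not qualify a variant, since it can accompany substantial activity.

**Interpretation.** We will tabulate activity and arrest alongside transgene RNA, total transcript, protein and viability, because toxicity can mimic arrest.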